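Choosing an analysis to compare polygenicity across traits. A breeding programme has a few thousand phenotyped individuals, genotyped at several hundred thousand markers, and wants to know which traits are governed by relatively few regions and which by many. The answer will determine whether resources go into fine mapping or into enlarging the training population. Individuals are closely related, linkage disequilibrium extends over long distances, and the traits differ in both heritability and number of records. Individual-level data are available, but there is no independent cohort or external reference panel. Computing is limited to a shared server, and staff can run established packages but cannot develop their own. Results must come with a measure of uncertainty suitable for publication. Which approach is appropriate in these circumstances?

I would fit a Bayesian mixture model to the individual-level data, using BayesR in GCTB, and compare traits by how genetic variance is distributed across regions. It fits all markers jointly, needs no external panel and provides credible intervals. With long-range linkage disequilibrium, many markers can stand in for one locus, so the estimated number of non-zero markers is a poor count of causal variants.

Use the same markers, priors and windows for every trait, with appropriate fixed effects. Start with three or four chains of 50,000 iterations, discarding 10,000, and extend them until the summaries agree. Time a short run first, and prune near-duplicate markers if memory is tight.

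For each saved sample, calculate the variance of genomic values in each window, starting at 1 Mb and widening to match linkage disequilibrium. Report the share explained by the top 1% of windows and the number needed to explain half the variance, each with a 95% credible interval. Repeat with another prior and window size.

The main trap is unequal power, because traits with few records or low heritability largely return the prior. Subsample to equal record numbers, then simulate traits on your own genotypes with, say, 10, 100 and 1,000 causal loci at each observed heritability, which GCTA can do. If the analysis cannot separate those scenarios, report that trait as unresolved.

A window mixture model can also estimate the proportion of regions with effects. At your density, though, a common marker-effect variance can let nearly every window enter by fitting noise, while window-specific variances leave the proportion near its starting value. Estimate it on about 50,000 evenly spaced markers with a common variance, starting chains far apart, then fix it for the full panel. Check recovery in your simulations, since inflation can persist with few records.

As a practical check, compare BayesR with GBLUP in cross-validation that holds out whole families. A clear BayesR advantage suggests large-effect regions, although a tie does not prove polygenicity. BayesCπ in JWAS is a simpler alternative if mixing is poor, and regional heritability mapping is the fallback if MCMC is too expensive. LD score methods are poorly suited to a sample this small and related.

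Fund fine mapping only where a few stable regions explain substantial variance and there is enough recombination to narrow them. For diffuse or unresolved traits, enlarge the training population.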